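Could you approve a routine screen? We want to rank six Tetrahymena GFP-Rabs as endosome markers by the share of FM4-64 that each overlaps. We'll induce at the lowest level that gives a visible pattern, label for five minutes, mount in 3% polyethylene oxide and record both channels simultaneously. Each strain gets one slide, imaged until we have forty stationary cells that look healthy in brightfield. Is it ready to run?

Most people would ask about overexpression, but your minimal induction already limits that risk. My concern is that the cells wait, alive and restrained, for however long you take to reach forty. Cells adjust to the conditions imposed for a measurement, and the adjustment gets recorded as their normal state. Serum starvation, meant only to quiet a receptor assay, can lower the cells' own growth factor, which is probably why their self-stimulation vanishes while the positive control still works.

Your preparatory step is immobilization, and your false reassurance is the brightfield image. If waiting cells collect dye in compartments without the Rab, its score will fall, and a good marker could lose because its slide took longest. Compartments that carry the Rab or autofluoresce could promote a poor one.

Mounted Tetrahymena can indeed develop such compartments, possibly through stress. They look like multivesicular phagosomes, accumulate FM4-64, and become commoner with time, especially in polyethylene oxide. So first watch a pilot slide for large, dye-positive bodies containing smaller vesicles. Fix an exclusion rule, and retire slides before the age at which affected cells become common. Gather your forty from several fresh mounts, inspecting each cell through its depth in the dye channel with GFP hidden. Log rejections by strain, and capture and score only cells with few or none of these bodies.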